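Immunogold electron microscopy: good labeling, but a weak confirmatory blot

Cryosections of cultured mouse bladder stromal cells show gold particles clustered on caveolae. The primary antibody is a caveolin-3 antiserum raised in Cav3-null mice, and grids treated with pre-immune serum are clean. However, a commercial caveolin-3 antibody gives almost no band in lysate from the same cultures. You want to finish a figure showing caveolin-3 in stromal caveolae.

Likely cause: The cells may contain little caveolin-3, and the gold may mark its paralog caveolin-1. A knockout mouse can make antibodies against relatives of the immunogen even though it expresses them itself. Both proteins occupy caveolae, so position cannot separate them. Clean pre-immune grids cannot either, because cross-reactive antibodies arise during immunization.

In a simple linear model, the target's share of labeling is T/(T + rP), where T and P are target and paralog abundances and r is relative reactivity toward the paralog. When T is near zero, weak cross-reactivity can explain nearly every particle.

Remedy:

1. Check abundance first. Blot these exact cultures beside skeletal muscle and probe for all three caveolins. Expression in another species, tissue or age is no substitute. To compare amounts, run about 2–8 ng of each purified standard beside 25 µg of lysate on each blot, adjusting to bracket the signals.

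2. Identify the antiserum's bands in a tissue containing both proteins, such as heart. The caveolin-3 band should vanish in Cav3-null tissue. A band that persists there, weakens in Cav1 heterozygotes and vanishes in Cav1 knockouts points to caveolin-1.

3. Label wild-type, Cav3-null and Cav1-null stromal cells identically, using verified knockdowns if necessary. Gold remaining without caveolin-3 is not the target, and its loss without caveolin-1 implicates the paralog. This step matters because blots neither prove complete absence nor predict cross-reactivity in fixed sections.

4. If the serum cross-reacts, adsorb it against purified paralog and repeat the validation. If caveolin-3 remains undetectable, move to cells that express it.

Meanwhile, write only that the antiserum labels caveolae. If caveolin-3 is scarce and a recognized paralog is abundant, state that the gold may well represent the paralog, and make no localization claim for caveolin-3.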